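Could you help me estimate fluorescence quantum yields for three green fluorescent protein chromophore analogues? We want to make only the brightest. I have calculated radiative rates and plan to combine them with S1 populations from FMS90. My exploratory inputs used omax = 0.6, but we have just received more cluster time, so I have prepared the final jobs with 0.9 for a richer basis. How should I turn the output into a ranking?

Change omax before submitting, because 0.9 could inflate your yields. You have relaxed the limit on how much a back-propagated child may overlap existing functions, but FMS90 also requires the child's overlap with its parent to exceed that same number at spawning. Useful spawns can then fail, leaving population on S1 and making an analogue look bright. Dropping to 0.1 can do similar damage through the redundancy test. Neither problem shows in norm or energy conservation.

Run production at 0.5, with poptospawn no higher than 0.01. For each analogue, use low-threshold pilots to set csthresh where coupling peaks begin, since it strongly affects decay.

Next, repeat matched initial conditions at 0.4 and 0.6, as that range is only an empirical guide. If populations differ, examine which overlap test is rejecting spawns.

Then, provided nonradiative decay dominates, estimate each yield as Φ ≈ k_r ∫P_S1(t) dt, where k_r is the radiative rate and the integral covers the whole decay. Choose a winner only if its lead survives both that check and the sampling uncertainty.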